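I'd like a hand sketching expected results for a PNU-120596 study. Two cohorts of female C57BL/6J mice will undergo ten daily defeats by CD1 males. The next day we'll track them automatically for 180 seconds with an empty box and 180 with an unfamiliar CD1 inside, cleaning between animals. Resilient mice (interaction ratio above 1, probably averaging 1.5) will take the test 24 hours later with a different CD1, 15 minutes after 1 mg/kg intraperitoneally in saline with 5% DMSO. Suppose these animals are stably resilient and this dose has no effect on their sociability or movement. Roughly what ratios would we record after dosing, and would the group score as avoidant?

The interaction ratio divides time in the interaction zone with the CD1 present by time there with the box empty, both measured in the same session. A mouse spending 60 seconds near the empty box and 90 near the occupied one scores 1.5. To score as avoidant, she must spend less time there when the stranger is present.

Could habituation produce that on a second test? It would have to remove over a third of her social time while leaving empty-box time unchanged. That is implausible after one three-minute exposure a day earlier. A different CD1 renews the social novelty, and familiarity with the arena affects both halves of the test. If the empty box becomes less interesting, the ratio actually rises.

With stable resilience and an inactive dose, I would therefore sketch a group mean of roughly 1.3–1.5 in both cohorts, and the group would not score as avoidant. The lower end allows for a little regression to the mean, since the mice were selected for scoring above 1 on a noisy measure. As a rough guide, most individuals would fall between 1 and 2, with a few of those originally near the cutoff dipping below 1 by chance.

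For your figure, draw paired points moving in both directions, with the mean nearly flat and comfortably above 1, and no substantial increase in corner time when the CD1 is present.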